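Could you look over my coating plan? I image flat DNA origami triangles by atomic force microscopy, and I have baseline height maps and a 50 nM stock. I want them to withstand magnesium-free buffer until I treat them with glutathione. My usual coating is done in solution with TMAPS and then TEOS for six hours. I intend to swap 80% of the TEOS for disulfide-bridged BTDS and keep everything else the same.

Swap out all of it. Even as the minor ingredient, TEOS can leave a shell that resists glutathione, probably because it condenses ahead of bulky BTDS. Working alone, BTDS needs more material and time. Per nucleobase, add six equivalents of TMAPS, then 125 of undiluted BTDS, and rotate for four days. Evidence on blends is thin and labs disagree, so test your triangles. Give half the batch three hours in fresh 10 mM glutathione, wash, and leave both halves in magnesium-free Tris-acetate-EDTA for at least three hours. Only the reduced half should look broken.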